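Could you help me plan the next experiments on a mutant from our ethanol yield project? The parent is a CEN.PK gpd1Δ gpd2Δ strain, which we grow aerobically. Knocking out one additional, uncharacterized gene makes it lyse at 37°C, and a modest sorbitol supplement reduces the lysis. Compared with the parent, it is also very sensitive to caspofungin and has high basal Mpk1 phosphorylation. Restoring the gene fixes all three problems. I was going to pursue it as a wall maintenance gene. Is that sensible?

Yes, go ahead. That combination can be deceptive when cells hoard glycerol, because the resulting turgor stresses even a reinforced wall. Your parent already lacks both GPD1 and GPD2, however, so the phenotypes arose with glycerol synthesis blocked. A wall defect is the appropriate working explanation.

Use that parent as the reference throughout, and include your restored strain. Keep the sorbitol modest, since this background is osmosensitive.

Begin by harvesting log-phase cultures at a permissive temperature and measuring wall glucan, mannan and chitin per cell dry weight. Next, put washed cells in water at an A600 around 0.7 and follow their clearing with 150 µg/ml Zymolyase 20T, keeping an untreated tube for each strain. Quicker clearing would strengthen your case, though compensatory remodeling can slow it. Stain with calcofluor white to see whether chitin is misplaced, and localize a tagged protein that you have shown still complements.

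If the knockout alters the wall and restoring the gene reverses the change, describe the gene as required for normal wall integrity and follow up the affected polymer.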